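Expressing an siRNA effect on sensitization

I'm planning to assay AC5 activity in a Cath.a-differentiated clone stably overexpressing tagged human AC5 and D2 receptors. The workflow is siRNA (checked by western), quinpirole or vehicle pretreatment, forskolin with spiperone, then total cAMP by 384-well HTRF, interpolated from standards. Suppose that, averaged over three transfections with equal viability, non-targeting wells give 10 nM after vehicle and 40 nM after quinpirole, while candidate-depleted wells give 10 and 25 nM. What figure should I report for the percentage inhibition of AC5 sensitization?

Report 50% inhibition of sensitization.

Sensitization is the extra cAMP produced after quinpirole pretreatment, above the matched vehicle response. That is 40 − 10 = 30 nM with non-targeting siRNA and 25 − 10 = 15 nM after depletion, so inhibition is 100 × (1 − 15/30) = 50%. Comparing 25 directly with 40 gives 37.5%, but that includes the ordinary forskolin response, which is present without sensitization.

Total cAMP does include a contribution from the cells' own cyclases. To change the interpretation, they would have to supply a substantial share of the quinpirole-induced increase, which is unlikely when strongly forskolin-responsive AC5 is overexpressed. The identical vehicle responses and equal viability also argue against a general loss of cyclase activity or cells, and interpolating from standards puts the values on a linear scale suitable for subtraction.

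Calculate the percentage within each transfection and give the mean and spread of the three, noting that sensitization fell from 4-fold to 2.5-fold.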